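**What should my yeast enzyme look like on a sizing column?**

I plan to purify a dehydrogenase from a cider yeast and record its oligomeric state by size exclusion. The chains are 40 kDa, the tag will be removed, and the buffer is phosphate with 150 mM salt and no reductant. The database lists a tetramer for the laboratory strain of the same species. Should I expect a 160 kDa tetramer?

**Best answer**

People will ask whether the tag promotes association, but yours will be gone.

I'd think harder about recognising a molecule solely by where it turns up. Anything else that travels at that rate inherits the name you had ready. On chromatography plates, fungal metabolites can run level with the plant hormone auxin, so a spot also needs the right colour and the right response to auxin's precursor.

Your equivalent of the spot is a peak near 160 kDa. You may well get one, but a 240 kDa hexamer can elute there too, as can an exchanging mixture. You would record pure tetramer and overlook the rest. In bacteria, one cysteine differing between strains can be enough to change the assembly. For your yeast that is only a possibility, and the true state can't be predicted from the database.

So align your sequence with the structure's, looking for cysteines, and run SDS-PAGE with and without reductant. If disulfide-linked dimers appear, compare native masses with and without DTT. Whatever the gel shows, use mass photometry near 100 nM and native mass spectrometry in volatile buffer from about 0.2 to 40 µM. A real tetramer should weigh 160 kDa by both at comparable concentrations. Until then, report only an apparent mass.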